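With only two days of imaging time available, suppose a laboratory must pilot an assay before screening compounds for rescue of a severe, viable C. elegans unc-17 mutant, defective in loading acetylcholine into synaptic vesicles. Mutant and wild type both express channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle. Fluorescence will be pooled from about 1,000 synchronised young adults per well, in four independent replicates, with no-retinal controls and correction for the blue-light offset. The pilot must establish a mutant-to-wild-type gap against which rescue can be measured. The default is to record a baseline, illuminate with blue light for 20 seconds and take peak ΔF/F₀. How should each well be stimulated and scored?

Your controls deal with the blue-light offset and responses unrelated to channelrhodopsin, and pooling about 1,000 animals should average out much of the individual variation. The main uncertainty is whether peak muscle calcium will reflect the defect you want to rescue.

A viable unc-17 mutant still loads some acetylcholine. At rest, its vesicles have time to accumulate transmitter, and strong optogenetic stimulation then releases many together. Muscle calcium is a saturating readout of that release, so even a reduced burst could give a large peak. Chronically understimulated muscle may also become more responsive, and lower resting calcium would shrink F₀ and inflate ΔF/F₀. The mutant's peak could therefore match or exceed the wild type's despite its severe behavioural defect. More replicates would not fix that.

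Where should a loading defect show most clearly? During sustained release, the prefilled vesicles are spent and transmission comes to depend on refilling recycled ones. I would expect wild type to maintain its response better while the mutant runs down. Twenty seconds might capture the start of that separation, but it may end too soon, and scoring only the peak would discard the information anyway.

Longer illumination brings channelrhodopsin desensitisation and indicator bleaching. Both strains carry the same channel and receive the same light, so desensitisation should be broadly shared, while your no-retinal wells track bleaching. A long recording also contains the original 20-second test, so you lose nothing by extending it, and you avoid spending your two days on separate protocols. The timing and size of the gap remain for the pilot to establish.

I would record a baseline, then give each well one continuous blue-light stimulus of about three minutes at a fixed intensity, recording throughout. Score the corrected mean response over the final 30 seconds divided by that well's early peak response, which cancels F₀ and measures how well transmission is sustained. If the traces separate better at another time, choose that window on the first day and confirm it unchanged on fresh animals on the second. Keep the early and late amplitudes alongside the ratio, so that a compound which merely lowers the peak is not counted as a rescue.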